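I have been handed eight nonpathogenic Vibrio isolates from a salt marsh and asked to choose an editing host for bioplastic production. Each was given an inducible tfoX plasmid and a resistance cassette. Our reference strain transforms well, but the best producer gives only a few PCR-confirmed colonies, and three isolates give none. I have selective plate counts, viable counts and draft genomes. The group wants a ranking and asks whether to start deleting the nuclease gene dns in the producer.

These colonies arise only when cells take up and integrate DNA, which requires two regulators. Inducing TfoX bypasses chitin sensing, but comEA, comEC and comM also need QstR, whose expression often depends on quorum sensing. That wiring varies among strains, so my counts could understate an isolate's capacity more than 100-fold. A plasmid swap tests this, so it comes before deleting dns.

1. I will place qstR downstream of tfoX in one inducible operon. Genes from another Vibrio can work. I need both, since qstR alone does very little.

2. I will compare empty vector, tfoX and tfoX-qstR in every isolate and the reference, using 300 ng of donor with strain-matched 3 kb arms.

3. I will divide resistant colonies by viable cells and compare replicates on a log scale. Zeros get reported as below one divided by the viable cells screened.

4. A large gain will suggest that QstR was limiting. The producer's rare, confirmed colonies make it my best prospect. I expect little from the reference or the three negatives.

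5. If transformation stays weak, I will check a LuxR-responsive fluorescent reporter in dense culture. A dim signal suggests cells stuck in their low-density state, even with intact genes. Only then is deleting luxO worth trying, and its broad effects mean rechecking growth and polymer yield.

6. For remaining failures, I will measure competence transcripts with and without induction, since gene presence predicts poorly. Broad failure to induce favors another host. Normal induction sends me to donor degradation by Dns, which extra QstR may not overcome.

Before recommending a host for multiplex editing, I will measure co-transformation of an unselected edit under its best condition. Evidence for either rescue is thin, and neither has been weighed directly against dns deletion, so my own plates must decide.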